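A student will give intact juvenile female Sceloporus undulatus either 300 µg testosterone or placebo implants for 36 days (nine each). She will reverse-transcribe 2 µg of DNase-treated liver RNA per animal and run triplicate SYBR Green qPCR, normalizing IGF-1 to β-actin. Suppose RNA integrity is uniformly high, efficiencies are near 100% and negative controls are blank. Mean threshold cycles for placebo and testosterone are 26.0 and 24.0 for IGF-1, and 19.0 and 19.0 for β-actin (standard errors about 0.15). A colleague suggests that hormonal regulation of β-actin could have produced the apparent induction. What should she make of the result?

The colleague's suggestion can be tested by following the RNA from liver to threshold cycle. Extraction leaves some RNA behind, but loading 2 µg per animal removes differences in yield. Uniformly high integrity argues against unequal degradation, while DNase treatment and blank controls make contaminating DNA an unlikely source of signal. Reverse transcription copies only part of each transcript pool, but that fraction should be similar in identically handled samples. Amplification then approximately doubles the product each cycle.

Hormones can regulate β-actin, but to create this result through normalization, testosterone would have to lower it fourfold, moving its threshold cycle from 19 to 21. The observed shift is zero, with a standard error of roughly 0.2 cycles. Moreover, IGF-1 appears two cycles earlier before any normalization.

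A real fall in β-actin could be concealed if the testosterone samples delivered more cDNA, through a loading error, better reverse transcription or a smaller share of ribosomal RNA in the 2 µg. Explaining the whole result would require a fourfold bias confined to one group and almost exactly cancelled by fourfold repression of β-actin. Nothing here supports such a coincidence.

She should therefore accept the induction. ΔCt falls from 7.0 to 5.0, giving a ΔΔCt of −2.0 and about fourfold more hepatic IGF-1 mRNA with testosterone. Treating the errors as independent gives a standard error near 0.3 cycles and a rough 95% interval of 2.6-fold to 6.2-fold. Reporting the unchanged β-actin threshold cycles at equal RNA input answers the colleague's objection.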